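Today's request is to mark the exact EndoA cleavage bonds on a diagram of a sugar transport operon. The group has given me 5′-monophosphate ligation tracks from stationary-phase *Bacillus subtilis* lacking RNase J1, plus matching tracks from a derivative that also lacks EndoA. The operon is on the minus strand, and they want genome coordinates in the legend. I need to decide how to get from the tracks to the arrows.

My arrows belong upstream of the peaks. EndoA makes 5′-hydroxyl ends, which stay invisible here until an unidentified activity clips off two nucleotides and leaves a monophosphate. The real start of each fragment should thus be almost blank.

For each EndoA-dependent cluster, I will take the first peak in the direction of transcription, since later ones may reflect continued trimming. On the minus strand, a peak at coordinate p puts the cut between p + 2 and p + 3. I will check for EndoA's motif there and request a kinase-treated library, which should reveal starts at p + 2.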